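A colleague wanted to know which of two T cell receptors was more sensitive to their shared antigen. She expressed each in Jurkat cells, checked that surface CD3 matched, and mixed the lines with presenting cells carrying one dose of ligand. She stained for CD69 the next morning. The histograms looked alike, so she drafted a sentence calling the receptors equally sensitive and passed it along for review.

That conclusion is premature. CD69 builds towards a plateau, so overnight a weaker receptor can catch up, hiding even a roughly tenfold sensitivity gap. She should repeat the coculture and stop it at about 4 hours, along with vehicle and anti-CD3 controls, then compare CD69 intensity and percentage positive. Evidence for that exact time is limited, so a pilot at 2, 4, 6 and 20 hours should confirm that the stronger response is above background and still rising. If the lines match again, she should sample earlier before claiming equivalence.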